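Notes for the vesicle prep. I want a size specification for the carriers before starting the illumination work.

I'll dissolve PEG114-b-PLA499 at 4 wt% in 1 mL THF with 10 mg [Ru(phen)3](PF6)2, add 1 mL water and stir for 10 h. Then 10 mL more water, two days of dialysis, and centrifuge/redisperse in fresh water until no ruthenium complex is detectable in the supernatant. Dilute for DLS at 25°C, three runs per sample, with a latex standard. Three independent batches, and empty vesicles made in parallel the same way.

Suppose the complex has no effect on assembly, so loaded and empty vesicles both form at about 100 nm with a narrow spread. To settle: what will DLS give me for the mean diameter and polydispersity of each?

The step with most scope to change the size after assembly is the repeated pelleting. DLS weights large particles heavily, so even a few percent of the polymer in persistent clumps could raise the mean and polydispersity. However, your PLA block is about 36 kDa and forms a thick membrane that is glassy at room temperature once the THF has gone. That resists fusion and rupture, while the 5 kDa PEG corona favours redispersion. You'll probably lose some material, but selective recovery can barely shift a distribution that is already narrow.

The ruthenium complex could also interfere optically, since it absorbs around 450 nm and emits around 600 nm. It would have to absorb appreciably at the laser wavelength, though, and at the usual 633 nm it absorbs next to nothing. Even at 532 nm, weak emission from a washed, diluted sample would mainly add uncorrelated background, lowering the correlation intercept without changing the decay rate that gives the size.

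Finally, the PF6 salt is only sparingly soluble in water, so crystals could form as THF leaves and then pellet with the vesicles. But you have only about 0.9 mM after dilution, followed by two days of dialysis and repeated washes. Remaining crystals would keep releasing complex into fresh water, so your washing endpoint guards against them.

I'd expect DLS to give essentially the same result for loaded and empty vesicles: a Z-average near 100 nm, roughly 100–120 nm allowing for intensity weighting and the hydrated corona, with a polydispersity index of roughly 0.1 or below. That is a sound basis for the specification. State it as hydrodynamic diameter in water at 25°C, with the tolerance taken from your three batches.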